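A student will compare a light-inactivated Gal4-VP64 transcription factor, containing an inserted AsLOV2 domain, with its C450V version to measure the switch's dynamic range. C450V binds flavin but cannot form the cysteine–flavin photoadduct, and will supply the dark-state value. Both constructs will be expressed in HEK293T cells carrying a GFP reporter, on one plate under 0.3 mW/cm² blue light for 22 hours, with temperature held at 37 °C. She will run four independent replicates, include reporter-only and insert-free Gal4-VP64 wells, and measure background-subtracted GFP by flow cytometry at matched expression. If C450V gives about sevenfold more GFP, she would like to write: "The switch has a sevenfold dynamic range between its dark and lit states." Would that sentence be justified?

The comparison is well protected against several ordinary problems. A shared plate and controlled temperature equalise heating, medium photochemistry and GFP bleaching, while expression matching and background subtraction address abundance and reporter leak. The sentence, however, also requires that illuminated C450V behave like the unmodified switch in darkness.

That depends on what the flavin does with the light. At 0.3 mW/cm², the flux is about 7 × 10¹⁴ photons per cm² per second. With an absorption cross-section near 5 × 10⁻¹⁷ cm², each flavin is excited about twice a minute, or a few thousand times in 22 hours. C450V cannot form the adduct, but its excited flavin can still accept an electron from nearby residues or cellular reductants. The resulting neutral semiquinone is protonated at N5, the same change through which the adduct triggers the conformational response. Even an inefficient reaction could therefore partly switch the mutant if reoxidation is slow, although evidence for such switching in C450V is mixed across labs. This would lower its GFP output and understate the range. The substitution could also shift dark activity in either direction. Neither reporter-only nor insert-free wells would reveal these effects, because neither contains the LOV domain.

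The lit value raises a related concern. If a few tenths of excitations yield an adduct, each molecule switches roughly once every 100 seconds, whereas ordinary AsLOV2 recovers in tens of seconds. This intensity may thus leave much of the protein in its dark state, so any ratio belongs to this illumination and need not be the maximum.

The sentence would not be justified as written. The result would show only that C450V gives sevenfold more GFP than the switch under blue light. She should add light-shielded wells of the unmodified switch, with matching shielded controls to account for general effects of light, and calculate the range from that same construct in darkness and light. She should then report it as the dark-to-lit ratio at 0.3 mW/cm² over 22 hours.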